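Can an intervention work and still leave no trace in the result?

In mice, injecting a nicotinic receptor blocker can spare dopamine release triggered by artificially stimulating nerve terminals with light. Yet infusing it at the recording site substantially reduces that release. The receptors matter, and the strong stimulation possibly overrides the injection's partial block.

In general, a negative result may reflect how hard the system was driven against the intervention.

Exercise

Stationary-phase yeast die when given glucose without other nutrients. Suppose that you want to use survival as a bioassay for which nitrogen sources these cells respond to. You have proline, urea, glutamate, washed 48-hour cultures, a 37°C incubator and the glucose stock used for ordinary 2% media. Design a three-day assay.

Solution

This design also sets a possibly modest intervention against a stimulus, and an overwhelming stimulus can conceal it. Glucose corresponds to the light, and the nitrogen source to the blocker. At 2%, or 110 mM, proline and urea would be wrongly listed as ineffective, perhaps because excess sugar causes a death that is harder to interrupt.

The remedies differ. In mice one improves drug delivery, and weaker stimulation isn't known to help. In yeast, weakening the stimulus does help. About 10 mM glucose kills as fully as 110 mM, yet lets concentrated proline or urea improve survival a thousandfold or more.

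Titrate glucose from 0 to 110 mM and select the lowest concentration giving maximal killing. Test each nitrogen source at 1, 10 and 110 mM, with glucose-free controls. Compare protection at your selected glucose dose and at 2% before recording any source as inactive.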